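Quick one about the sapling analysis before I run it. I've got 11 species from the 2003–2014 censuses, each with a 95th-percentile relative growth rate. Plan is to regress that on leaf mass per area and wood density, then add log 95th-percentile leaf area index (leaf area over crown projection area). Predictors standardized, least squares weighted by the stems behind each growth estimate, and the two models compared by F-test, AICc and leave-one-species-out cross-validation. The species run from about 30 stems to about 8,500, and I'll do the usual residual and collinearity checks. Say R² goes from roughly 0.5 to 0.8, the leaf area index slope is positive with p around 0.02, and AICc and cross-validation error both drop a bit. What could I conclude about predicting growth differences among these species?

Let's first see whether the numbers hang together. With 11 species and three predictors, we have seven residual degrees of freedom. Going from an R² of 0.5 to 0.8 gives an F of roughly 10, so p is around 0.01 to 0.02. AICc gains about 10 units from fit and pays about 7 for the extra term, so a small drop is what we'd expect. The F-test and the slope's t-test are the same test, and AICc uses the same residuals, so cross-validation supplies most of the additional information.

Now let's look at the weights, which span about 280-fold. A 95th percentile from 30 stems rests on the top two or three plants, so it deserves less weight. But species also depart from the regression for biological reasons that more stems won't shrink, so we may be overweighting the abundant ones and making the p-value optimistic.

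Could that create the whole improvement? We'd need leaf area index to be accommodating one or two heavily weighted species while telling us little about the others. In that case, holding those species out should give poor predictions, and the extra term would usually raise cross-validation error. We see it fall, which makes a pure weighting artefact the less likely reading. The individual held-out errors you'll already have will show how widely the gain is shared.

So we can conclude that, among these 11 species, upper-end leaf area index adds useful information about upper-end sapling growth beyond leaf mass per area and wood density. At given values of those traits, species that can pack more leaf area over their crown footprint tend to reach higher relative growth rates. We'd describe the predictive gain as modest and quote the cross-validation improvement, since 0.8 is a weighted, in-sample fit. The conclusion concerns species' growth potential in these censuses and doesn't establish causation. I'd run it as planned.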